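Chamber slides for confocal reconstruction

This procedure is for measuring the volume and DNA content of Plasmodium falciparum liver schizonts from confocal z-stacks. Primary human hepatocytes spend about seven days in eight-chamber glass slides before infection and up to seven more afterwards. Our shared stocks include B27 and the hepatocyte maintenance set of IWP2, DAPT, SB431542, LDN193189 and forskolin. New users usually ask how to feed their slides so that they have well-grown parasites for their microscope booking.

1. Resist adding the whole set by default. Well-differentiated cells can still be poor hosts, and all five together tend to leave sparser, smaller schizonts than B27 alone, despite containing three helpful compounds.

2. Reserve two chambers for serum-free Williams' E with B27, because every addition needs a baseline.

3. Give two chambers that medium with 0.5 µM IWP2, which favors size and DNA content, and two with 5 µM DAPT, which favors size and number. Keeping them apart shows what each contributes.

4. Put any proposed mixture in the last pair, so that it shares the donor and sporozoites. Its performance cannot be inferred from its ingredients.

5. Renew the media daily, beginning one day after plating and continuing after the three-hour inoculation, since treatment also matters during parasite growth.

6. Acquire stacks from parallel slides on days five and seven, because sizes have not diverged by day three.

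7. Drop the mixture unless its median beats the baseline and the best lone additive over three or more independent infections. Existing evidence is modest and concerns area, so verify the ranking for volume.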